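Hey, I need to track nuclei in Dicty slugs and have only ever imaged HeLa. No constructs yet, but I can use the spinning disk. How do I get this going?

I'd use a red histone marker, such as mCherry-H2B, and mix about 5% labeled cells with unlabeled ones so the nuclei are easy to follow. Red tends to hold up better than green in slugs. Ask the Dicty Stock Center for AX2 and a plasmid or ready-made line.

Grow cells in HL5 at 22°C without CO2, keeping shaken cultures below 4 million per ml. Electroporate the plasmid, add the appropriate drug the next day (typically 10 µg/ml G418), and allow one to two weeks. Freeze stocks early, and practice making slugs while you wait.

Wash cells twice in KK2 buffer and spot 5 to 10 µl at 20 million per ml on 1.5% water agar. Keep them humid and dark, and expect slugs in 16 to 20 hours. Invert a block onto a glass-bottom dish with a thin spacer, adding light mineral oil to limit drying.

Turn the stage heater off well beforehand, because 37°C kills Dicty. Start with 561 nm excitation, a 30x or 40x silicone or water objective, 100 ms exposures, and 1.5 µm steps through the nearest 40 µm every 20 seconds. Track with TrackMate in Fiji, using a spot diameter of about 3 µm.

Slugs head toward light and can leave the field within minutes, so darken the room and leave space ahead of the tip.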